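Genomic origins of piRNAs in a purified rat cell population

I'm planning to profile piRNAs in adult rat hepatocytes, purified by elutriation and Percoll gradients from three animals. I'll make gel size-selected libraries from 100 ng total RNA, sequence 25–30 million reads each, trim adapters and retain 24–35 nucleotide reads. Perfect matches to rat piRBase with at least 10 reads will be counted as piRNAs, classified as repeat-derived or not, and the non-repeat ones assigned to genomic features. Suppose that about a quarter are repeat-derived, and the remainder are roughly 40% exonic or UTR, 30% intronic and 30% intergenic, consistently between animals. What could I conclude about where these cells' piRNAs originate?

Your ten-read cutoff is permissive, roughly 0.3 to 0.4 reads per million sequenced, so marginal sequences could shift proportions calculated per distinct sequence. However, random errors rarely produce repeated perfect matches, and a higher threshold would not resolve the larger question of what these RNAs are.

A piRNA is defined by binding a PIWI protein, and adult hepatocytes express little if any of that machinery. Their 24–35 nucleotide fraction will instead contain abundant fragments of tRNAs, rRNAs, snoRNAs, Y RNAs and mRNAs. Because piRBase includes sequences from size-selected libraries without proof of PIWI binding, such fragments can match perfectly. With genuine piRNAs scarce, they could easily make up nearly all your calls. SnoRNA fragments would often score as intronic, mRNA fragments as exonic, and tRNA or rRNA fragments as repeats or intergenic. Cell purification would not remove them, and reproducible processing would make the animals agree.

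You could therefore conclude only where piRBase-matching small RNAs map, and most are probably fragments of other RNAs. The percentages would not establish piRNA origins, or even that hepatocytes contain piRNAs. I would first remove structural RNA matches, then examine the remainder for a 26–31 nucleotide peak, strong 5′ uridine bias and genomic clustering, with rat testis as a positive control. Check PIWI expression and test for periodate resistance, which reflects 3′ 2′-O-methylation. Assign origins only to a population that passes these checks, ideally confirmed by PIWI immunoprecipitation.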